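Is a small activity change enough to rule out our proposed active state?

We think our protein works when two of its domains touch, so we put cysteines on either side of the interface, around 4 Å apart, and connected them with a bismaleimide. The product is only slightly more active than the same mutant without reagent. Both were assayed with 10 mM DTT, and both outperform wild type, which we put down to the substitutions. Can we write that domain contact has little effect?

Omitting the reagent is the standard control, but it assumes that the cysteines stay separate. Yours are near enough to make a disulfide by themselves, and such a bond may survive routine DTT. You may well have compared two locked proteins, which would also explain why both beat wild type.

The distortion can be large. With a prelocked fraction f, linearly adding activities and two equally good locks, you can never observe more than 1/f activation, however strong the real effect is.

Here is what I would do.

First, assume that the untreated mutant has locked activity, and choose protein amounts and early readings that keep it from saturating your assay.

Second, prepare a dependable locked standard. Reduce completely, take away the reductant and crosslink without delay, since maleimides cannot attach to cysteines already in a disulfide.

Third, and most importantly, titrate freshly dissolved DTT into that standard, the untreated mutant and wild type, using 0, 10, 25, 50, 100 and 150 mM. DTT does not cut the bismaleimide bridge. If the untreated mutant alone loses activity, a disulfide is the likely cause, whereas a drop everywhere suggests general inhibition.

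Fourth, follow untreated activity as a fraction of the standard's, and pick the lowest concentration and briefest incubation that give a stable minimum. You could begin with 100 mM at pH 8 for 30–60 minutes on the bench, though those conditions are untested.

Fifth, keep both samples at that concentration until the measurement ends, or the bond may close again. For a DTT-sensitive assay, use an otherwise identical single-cysteine variant. Capping reduced cysteines is another option, provided that capping leaves this variant's activity intact.

Sixth, acid-quench the final assay mixture, alkylate it denatured and check the redox state by mass spectrometry.

The evidence for needing roughly 50 mM or more is narrow, resting on one helicase and its variants. Your protein may open more easily, and the titration will tell you.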